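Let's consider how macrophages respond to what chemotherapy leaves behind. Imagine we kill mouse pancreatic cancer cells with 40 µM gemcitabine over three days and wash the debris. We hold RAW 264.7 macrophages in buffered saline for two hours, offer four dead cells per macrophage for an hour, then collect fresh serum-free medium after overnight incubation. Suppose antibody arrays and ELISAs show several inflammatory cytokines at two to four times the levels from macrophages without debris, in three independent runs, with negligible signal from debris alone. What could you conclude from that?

The first thing to trace is where the cytokines came from. Dying cancer cells can make their own, and some debris will stay stuck to the macrophages or inside them. However, washing removes most soluble material, the collection medium is fresh, and debris alone gives negligible signal. Release of stored cytokine during digestion is an unlikely explanation for several proteins rising together, since engulfed protein is largely degraded. The macrophages are the likely source.

Gemcitabine could also travel with the debris, and RAW cells are sensitive to it. Each wash should dilute free drug by roughly tens to a hundredfold, so three washes would bring 40 µM down to about nanomolar levels or below, before the further medium change. Phosphorylated drug can remain in intact dying cells, although it leaks out once their membranes fail. A small contribution is possible, but free drug is unlikely to drive the result. Testing the final wash on macrophages would check that part.

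Finally, the concentration you measure depends on how many macrophages remain to secrete. Both groups undergo the saline incubation and serum-free night, but debris might nourish the fed cells or improve their survival. To explain your result, that would have to leave two to four times as many cells, which is unlikely unless the control monolayer is visibly failing. A viable count at harvest would show this. Cytokine lost to plastic, uptake or degradation means that you are measuring net accumulation.

You can reasonably conclude that exposure to washed debris from gemcitabine-killed pancreatic cancer cells increases the release of these inflammatory cytokines from RAW 264.7 macrophages by about two- to fourfold under these conditions. The experiment doesn't yet show that engulfment is required, that the response is specific to gemcitabine killing, or that tumour macrophages behave similarly. Freeze-thawed debris, an uptake inhibitor and primary macrophages would address those further questions.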